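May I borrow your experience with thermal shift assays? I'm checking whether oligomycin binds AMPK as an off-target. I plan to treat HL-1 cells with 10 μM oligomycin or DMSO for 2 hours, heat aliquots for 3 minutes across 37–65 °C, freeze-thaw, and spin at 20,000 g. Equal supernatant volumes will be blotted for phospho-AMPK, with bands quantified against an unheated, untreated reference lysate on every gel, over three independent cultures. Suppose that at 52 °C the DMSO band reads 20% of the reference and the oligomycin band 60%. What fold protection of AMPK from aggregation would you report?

At face value, 60% over 20% gives threefold protection. That only works if both samples had the same signal before heating, though, and your antibody counts just the phosphorylated AMPK. Could heating preserve that epitope differently in the two arms? Possibly, but a larger difference arises earlier. Oligomycin blocks ATP synthase, raising AMP and ADP relative to ATP, and that promotes AMPK phosphorylation at Thr172. Two hours at 10 μM could easily raise it severalfold.

If the treated cells start at 300% of your untreated reference, then 60% means that one fifth stayed soluble, exactly as with DMSO. The shared reference corrects for differences between gels, and three cultures would simply reproduce the activation.

I would blot for total AMPKα and normalise each curve to its own 37 °C sample. Even a real shift in cells could come from nucleotide binding or phosphorylation, so test direct binding by adding oligomycin to purified AMPK. From these bands I would report no fold protection, because activation alone could explain the whole difference.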